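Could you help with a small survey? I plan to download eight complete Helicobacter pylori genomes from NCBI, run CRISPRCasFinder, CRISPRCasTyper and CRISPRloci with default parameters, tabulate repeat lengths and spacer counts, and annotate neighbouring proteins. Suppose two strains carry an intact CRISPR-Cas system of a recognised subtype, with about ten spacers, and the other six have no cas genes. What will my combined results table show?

You should get two positive strains and six without a CRISPR-Cas system. Each positive should show an array of about ten spacers, with repeats of roughly 25 to 40 bp depending on subtype, beside the corresponding cas genes.

Could default settings overlook a real system in Helicobacter? That would take very divergent Cas proteins, a tiny or degenerate array, or a locus split across contigs. Here the genomes are complete, the subtype is one the protein profiles are built to recognise, and ten spacers give an easily detected repeat pattern in any species. A miss by all three programs is very unlikely.

So the two-versus-six split should hold across the tools, although they may differ by a terminal spacer or a few bases at repeat boundaries. Neighbouring proteins in the positives will include the subtype's effectors and usually Cas1 and Cas2. The other six rows will show no cas operon, and any short repeat candidates there should be listed separately as orphan or low-confidence arrays.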